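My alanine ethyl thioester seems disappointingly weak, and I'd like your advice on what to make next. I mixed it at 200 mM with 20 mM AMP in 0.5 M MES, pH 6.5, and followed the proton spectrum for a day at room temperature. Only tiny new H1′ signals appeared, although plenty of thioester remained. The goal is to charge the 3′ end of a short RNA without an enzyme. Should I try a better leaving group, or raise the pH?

A ribose diol is much less reactive toward these thioesters when the sugar carries a 5′-phosphate monoester. Your weak signals may therefore reflect AMP more than the donor. The extra negative charge probably raises the diol's pKa. At the end of RNA, the phosphate is a singly charged diester, and such compounds react about as well as nucleosides with no phosphate at all.

Before making anything, repeat the experiment with 20 mM adenosine, or 2 mM if it won't dissolve. Leave the 5′-hydroxyl free, since it is only a minor site of acylation. Stay at pH 6.5, because pH 8–9 speeds things up but gives less ester and poorer selectivity.

After at least a day, add the H1′ integrals of the 2′-ester, 3′-ester and bis-ester, then divide by those of every adenosine species. Roughly 20–25% is a reasonable expectation. Not every lab sees the same pattern, so set up a fresh AMP tube beside it. If adenosine works, check that deoxyadenosine barely does, then move to your labelled RNA annealed to its complement.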